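A sensory neuron can blaze with green reporter yet lack the Nissl stain that would get it counted. I've been reading that this happens after high-dose gene delivery, perhaps because overexpression upsets protein synthesis. The tally then omits some of the most heavily loaded cells.

Microglia, the brain's immune cells, offer an echo. When they develop without the actin regulator Arp2/3, a subset loses much of the identification marker CD11b. Nobody knows why. Both methods overlook cells because those cells have changed so much.

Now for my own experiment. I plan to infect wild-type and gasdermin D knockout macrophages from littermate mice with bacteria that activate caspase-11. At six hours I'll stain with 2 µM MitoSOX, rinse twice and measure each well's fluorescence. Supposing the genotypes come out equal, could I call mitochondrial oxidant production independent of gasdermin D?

My most changed cells could also be absent from the data, making their group look quieter than it is. Wild types rupture and cease contributing, while knockouts last. Equal totals could therefore mean fewer, brighter wild-type cells, and my claim would be unsafe.

Those neurons and microglia are still there to be stained another way. Mine need keeping in one piece. I'll run parallel wells with and without 5 mM glycine, from an hour before infection until reading, since it prevents bursting but preserves pore activity. I'll also confirm that it levels lactate dehydrogenase release between genotypes. A wild-type lead emerging then would indicate masking by lysis. Only a tie with lysis matched would argue against a large contribution at six hours.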